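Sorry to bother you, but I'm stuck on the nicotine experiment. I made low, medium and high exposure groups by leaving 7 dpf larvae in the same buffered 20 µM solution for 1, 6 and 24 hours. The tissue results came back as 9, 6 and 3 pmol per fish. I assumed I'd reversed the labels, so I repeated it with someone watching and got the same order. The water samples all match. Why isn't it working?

It probably is working, and your labels are fine. Nicotine enters quickly, and these larvae have working livers and kidneys, so levels can peak early and then fall as metabolism or excretion increases, even in a constant bath. Soak time therefore doesn't give you low, medium and high doses. This decline doesn't occur with every drug or setup, so check the cause in yours.

- For dose groups, fix the time at one hour and vary concentration, say 2, 6 and 20 µM, at the same pH.
- To explain the decline, measure cotinine and other metabolites in fish and water. A rise supports metabolism. A final one-hour pulse of deuterated nicotine in naive and pre-exposed fish tests whether handling has changed. Check final bath pH and larval health too, since both affect uptake.
- Stagger starts and harvest together with identical quick rinses, so age and processing delays match.
- Use a labeled internal standard distinct from any tracer, and randomize injections to exclude signal drift.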